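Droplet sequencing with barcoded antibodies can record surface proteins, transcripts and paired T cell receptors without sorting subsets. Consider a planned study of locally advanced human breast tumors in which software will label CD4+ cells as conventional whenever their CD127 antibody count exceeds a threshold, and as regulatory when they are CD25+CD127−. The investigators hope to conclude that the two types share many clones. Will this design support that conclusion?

The labeling rule must change first. A software threshold, like a sorting gate, can place CD25+CD127+ cells among conventional cells. In breast tumors, they can resemble activated regulatory cells and share their clones, raising apparent overlap. Give them a third label, and compare their FOXP3, CCR8 and CTLA4 transcripts with those of regulatory and CD25− cells from the same tumor, remembering that similarity does not establish origin. Compute each patient's overlap with them separate, then pooled as conventional. Report both values, and base the claim on sharing that remains with CD25− cells.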